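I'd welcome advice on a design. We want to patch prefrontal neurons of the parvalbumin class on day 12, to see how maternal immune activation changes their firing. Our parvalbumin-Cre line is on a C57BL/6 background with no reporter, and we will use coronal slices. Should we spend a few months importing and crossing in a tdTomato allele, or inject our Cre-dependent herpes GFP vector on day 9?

Both routes find cells through a gene that your treatment can turn down. Whenever an insult removes an identifying signal, the strongest responders are liable to go uncounted. Virologists meet this when cells dying of infection lose a virus's fluorescent reporter and pass for uninfected.

Your equivalents are the neurons that lose parvalbumin. Leave them out, and the treatment could look milder than it is. That seems to argue for the cross, but the virus needs only Cre protein. In young treated mice, Cre can still be present after parvalbumin transcript and protein have become undetectable. It may be left over, or supplied by a trickle of transcription. The evidence is limited, and nobody knows how long it lasts.

I would use the virus, after one pilot. Stain treated and control day 9 brains for Cre, pairing it with parvalbumin protein and transcript in separate sections. Extra marker-negative cells within an unchanged Cre total would show that your targets are reachable. Then inject at that age, test leak in Cre-negative pups, and keep recordings from green cells even when they later fail to stain for parvalbumin.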